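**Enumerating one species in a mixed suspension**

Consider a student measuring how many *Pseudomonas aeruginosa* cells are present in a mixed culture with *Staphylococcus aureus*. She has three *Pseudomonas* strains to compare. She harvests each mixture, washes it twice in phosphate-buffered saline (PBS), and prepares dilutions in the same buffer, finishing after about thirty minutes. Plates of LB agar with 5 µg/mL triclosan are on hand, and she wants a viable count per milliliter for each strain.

The customary approach is to plate on the triclosan agar and trust the species' intrinsic resistance, but that resistance does not ensure full recovery after PBS. Washed cultures may lose a quarter to three quarters of their expected colonies although the cells remain viable. The deficit varies with strain and apparently with plating density, making a standard correction unreliable.

The student should instead plate on Vogel–Bonner minimal agar without triclosan, which selects through metabolism. Alternatively, she can keep her plates and perform every wash and dilution in LB broth, working quickly with cool tubes to restrain growth. She then calculates CFU/mL as colonies × dilution factor ÷ plated mL.

Because the evidence comes from a single laboratory, she should verify her choice. Three independent pure cultures of each strain are processed in both liquids under her real conditions and plated on selective agar and plain LB. A suitable combination gives a selective-to-plain ratio close to one. Counts should also fall tenfold per dilution, and the staphylococcus plated alone should be suppressed.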